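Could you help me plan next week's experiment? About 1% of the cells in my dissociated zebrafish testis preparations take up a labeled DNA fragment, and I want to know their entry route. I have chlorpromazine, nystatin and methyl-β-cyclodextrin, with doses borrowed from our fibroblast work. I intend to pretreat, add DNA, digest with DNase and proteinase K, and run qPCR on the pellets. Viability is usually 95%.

First establish doses that leave membranes intact. These drugs can let DNA into the other 99% of cells, raising the signal manyfold despite digestion. Just 1% newly leaky cells could hide complete inhibition, so neither your viability nor fibroblast doses offer reassurance.

Titrate each drug with an impermeant dye present during DNA exposure. Multiply the newly leaky fraction by those cells' DNA brightness relative to genuine uptake cells. Interpret qPCR only where that product is far below your 1%. This safeguard is reasoned but untested, so also inspect the cells for damage.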